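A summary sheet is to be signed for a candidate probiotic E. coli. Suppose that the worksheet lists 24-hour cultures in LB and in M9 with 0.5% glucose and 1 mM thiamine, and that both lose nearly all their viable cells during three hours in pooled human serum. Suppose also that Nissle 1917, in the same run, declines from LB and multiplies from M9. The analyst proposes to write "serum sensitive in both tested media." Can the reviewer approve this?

1. Look at which cultures were killed. A sensitive verdict can mislead when it rests on LB alone, because a strain such as Nissle dies after LB yet grows in serum after M9 glucose. This candidate died after both.
2. Look at the reference strain. Nissle switched from death to growth, which shows that the serum was active and that the run could reveal resistance that depends on the medium.
3. Approve the wording as proposed and file the counts, because the statement claims exactly what was measured and needs no further culture.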